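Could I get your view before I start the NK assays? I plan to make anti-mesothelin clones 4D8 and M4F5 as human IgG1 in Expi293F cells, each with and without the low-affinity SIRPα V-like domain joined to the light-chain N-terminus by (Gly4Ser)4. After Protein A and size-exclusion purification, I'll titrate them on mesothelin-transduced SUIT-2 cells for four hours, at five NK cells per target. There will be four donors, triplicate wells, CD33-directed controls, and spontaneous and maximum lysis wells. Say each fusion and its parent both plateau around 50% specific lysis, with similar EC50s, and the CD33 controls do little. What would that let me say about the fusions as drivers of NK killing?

I start from what a four-hour NK assay was built around: ordinary IgG1 that binds a stable surface antigen and presents its Fc to CD16. Your fusions keep that Fc, but the extra domain sits near the antigen-binding site, so I wonder about obstruction. A substantial loss of binding would probably shift the EC50, and matching curves with both clones argue against that.

The assay also assumes the antibody coats only the intended target, whereas SIRPα can bind CD47 on both tumour and NK cells. Could that cause mesothelin-independent killing or NK fratricide? The domain's low affinity should make it depend on antibody anchoring. The quiet CD33 controls, particularly if they include a SIRPα fusion, argue against untargeted killing, and serious fratricide should depress the fusion curves. Neither looks important here.

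I would conclude that both fusions drive mesothelin-directed NK killing with potency and maximal lysis comparable to their parents, so adding SIRPα has preserved that activity on these transduced cells. The result shows no added NK benefit from the domain, which is unsurprising because CD47 blockade mainly releases myeloid cells from inhibition. That benefit would be tested in a phagocytosis assay.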